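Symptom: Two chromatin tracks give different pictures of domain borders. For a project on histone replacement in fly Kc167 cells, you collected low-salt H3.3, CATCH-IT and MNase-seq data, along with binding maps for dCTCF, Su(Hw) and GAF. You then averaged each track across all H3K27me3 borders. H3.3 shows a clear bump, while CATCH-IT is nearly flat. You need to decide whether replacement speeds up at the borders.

Likely cause: The average may combine borders that behave in opposite ways. At GAF sites, H3.3 and new-histone labeling climb together. At borders occupied by dCTCF, H3.3 climbs while labeling drops below the surrounding level. Trusting the cleaner H3.3 curve could therefore give you the wrong sign.

Remedy: Split the borders according to which proteins bind within 1 kb, and make separate sets of each protein's non-border sites. Center every border on its H3K27me3 step and flip it so that the active side faces right. Replot all three tracks for each set.

Find the H3.3 maximum, usually 200–600 bp into the active side, and ask whether CATCH-IT there lies above or below its flanks. Base your answer on that comparison. If labeling fails to rise even at GAF sites, investigate the assay first. If it dips, use the MNase-seq track to see whether nucleosome depletion explains the loss.

Limits: The known mismatch rests on mean profiles in a single fly line, so verify it in yours. Draw conclusions for classes, and avoid assigning rates to individual borders.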